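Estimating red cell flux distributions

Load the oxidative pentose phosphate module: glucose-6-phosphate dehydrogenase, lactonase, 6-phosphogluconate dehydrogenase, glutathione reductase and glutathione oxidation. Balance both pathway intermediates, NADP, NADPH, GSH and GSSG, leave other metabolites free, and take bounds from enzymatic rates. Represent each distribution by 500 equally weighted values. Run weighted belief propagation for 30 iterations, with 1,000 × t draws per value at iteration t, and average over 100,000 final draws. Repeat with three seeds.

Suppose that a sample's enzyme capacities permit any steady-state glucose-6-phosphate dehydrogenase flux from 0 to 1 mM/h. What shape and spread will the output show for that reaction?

The exact answer follows from the balances. The two intermediates force both dehydrogenases and the lactonase to carry the same flux, v. The cofactor balances then set glutathione reduction and oxidation to 2v. The feasible set is a line segment, so the true distribution is uniform from 0 to 1 mM/h, with a mean of 0.5 and a standard deviation of about 0.29.

Belief propagation, however, treats messages from different metabolites as independent, and here they are strongly dependent. NADP and NADPH impose the same equation on the same three reactions, while GSH and GSSG duplicate another equation. The intermediates close a further loop between the dehydrogenases. Duplication would be harmless if all messages stayed flat, but the NADPH balance adds two fluxes as though they were independent, producing a peaked message. That peak circulates and is repeatedly multiplied by copies of itself, so it sharpens throughout the 30 iterations.

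Sampling noise from 500 values is only a few percent and cannot offset this. More draws merely estimate the distorted distribution more precisely, and agreement between seeds would not validate it.

The output will most likely be a narrow peak, possibly collapsed almost to a single value, with a spread far below 0.29 mM/h. Its position will depend on the individual bounds and somewhat on sampling, and will not represent a preferred physiological flux. Dropping one balance from each redundant pair helps, but leaves the loop through the dehydrogenases. The reliable fix is to sample v uniformly and calculate the other four fluxes from it.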